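Read hastily, human-type lipids in ancient faeces prove that a person left them. Yet such specimens can be rich in dog DNA, possibly because dogs ate human food or waste, so a dog's parasites may be credited to people.

Likewise, a neuronal stain around cultured retina seems to measure regrowing axons. After a loss of blood supply, however, more support cells migrate out, and some take the same stain. Both labels admit more than their names suggest.

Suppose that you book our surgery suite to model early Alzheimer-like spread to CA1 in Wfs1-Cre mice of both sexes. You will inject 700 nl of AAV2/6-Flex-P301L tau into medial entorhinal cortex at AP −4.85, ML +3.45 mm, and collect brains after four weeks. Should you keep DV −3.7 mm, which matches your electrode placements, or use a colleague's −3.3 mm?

Either choice trusts one marker to pick out one population, and a marker that is exclusive in one place may include strangers elsewhere. Wfs1 is your lipid profile or neuronal stain, and CA1-projecting neurons are its intended target. The strangers may be ventral stellate cells that project to the dentate gyrus, though this is unproven. You could end up attributing another pathway's spread to the CA1 route.

Unlike an archaeologist, you can choose your source in advance, and we recommend −3.3 mm. Wfs1-Cre alone does not confine spread to CA1. The shallower site gives CA1 and subicular tau with little in the dentate, whereas −3.7 gives dentate tau and weaker CA1 labeling. The boundary is unmapped, so pilot both depths with a Cre-dependent reporter, co-stain for Wfs1 and reelin, and confirm that axons from your chosen site end in CA1 stratum lacunosum.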